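Rabeprazole-type probes are meant to tell us which subunit of a protein complex carries a reactive zinc site. Unfortunately, the bond they form can be swapped. Free thiols pull the probe off or hand it to another subunit, and your gel shows a weak target beside a labelled bystander.

Now consider nanovials, little open containers that trap the antibody secreted by a single cell. Load them all in one tube, and antibody crosses between them, lighting up containers whose occupants made none. Twice, then, something has moved before we measured it, without losing its signal.

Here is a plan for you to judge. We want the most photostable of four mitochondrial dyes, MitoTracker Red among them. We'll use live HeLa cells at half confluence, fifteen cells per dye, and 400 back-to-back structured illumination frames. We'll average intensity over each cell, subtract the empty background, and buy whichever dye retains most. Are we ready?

Look for the bystander. As light injures mitochondria, the endoplasmic reticulum can take up their dye, just as the second subunit takes the probe or the wrong container takes antibody. Our average counts all of it. A cell can actually brighten at first, and we might buy a dye that merely glows persistently in the wrong organelle.

So we aren't ready. Those other assays have chemical blockers, whereas we must separate the signals by position. Build a mitochondrial mask for every frame, and look to see that it leaves out reticulum. Put background-corrected mitochondrial retention and whole-cell retention on one graph. Rank by frames to 20% mitochondrial loss and by final retention. Then score two things separately: fluorescence outside the mitochondria, and how soon they become a quarter wider.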